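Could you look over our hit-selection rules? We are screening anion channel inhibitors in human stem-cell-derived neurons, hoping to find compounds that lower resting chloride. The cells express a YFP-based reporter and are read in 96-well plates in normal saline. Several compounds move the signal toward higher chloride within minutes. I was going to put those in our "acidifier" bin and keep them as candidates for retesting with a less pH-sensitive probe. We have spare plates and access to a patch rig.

Hold off on that label, because those compounds may really be loading your cells with chloride. An inhibitor that depolarizes a neuron increases the inward drive through every pathway it spares. You could end up advancing compounds that do the opposite of what you want.

Start with paired plates, one in normal saline and one with gluconate replacing chloride down to about 8 mM. Give both tetrodotoxin, include matched vehicle wells, and read until the drug effect levels off. An increase confined to normal saline suggests influx. One that appears in both suggests acidification or compound optics. Add pH indicator wells, as gluconate substitution can shift pH by itself.

Next, take those compounds to the rig. Using gramicidin patches, measure the chloride reversal potential and the voltage before and during treatment. Even 10 mV matters, as it lifts equilibrium chloride by roughly 50%. However, stem-cell-derived neurons are often immature, and if reversal stays above the membrane potential, passive entry cannot explain your signal.

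This mechanism is not firmly established, so confirm it by checking whether clamping voltage prevents the increase.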